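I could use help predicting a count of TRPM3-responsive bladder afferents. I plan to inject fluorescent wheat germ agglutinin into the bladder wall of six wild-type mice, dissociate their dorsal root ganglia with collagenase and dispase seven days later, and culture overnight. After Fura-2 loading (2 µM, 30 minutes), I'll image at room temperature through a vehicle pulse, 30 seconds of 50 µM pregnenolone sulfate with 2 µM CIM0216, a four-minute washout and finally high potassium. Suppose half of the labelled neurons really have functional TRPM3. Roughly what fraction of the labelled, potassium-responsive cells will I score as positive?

You should score roughly half as positive. If you image about 100 labelled, potassium-responsive neurons, sampling alone would put the result at roughly 40–60%, with more scatter between individual mice.

Pregnenolone sulfate and CIM0216 reinforce each other at TRPM3, so the combination is a strong stimulus even at room temperature. Thirty seconds is enough to give a clear Fura-2 rise in most neurons with functional channels, although you may miss a few with very low expression.

Off-target responses would matter if the mixture raised calcium in a sizeable share of the TRPM3-negative neurons. To move your count from 50% to 60%, it would have to recruit one in five of them. That is unlikely with a brief pulse at these concentrations, which are within the usual range for activating TRPM3. Pregnenolone sulfate also modulates NMDA and GABA-A receptors, but those actions should produce little calcium signal without their transmitters, and 2 µM is a modest dose of CIM0216. Even if 5% of the negative cells responded through another channel, you would gain only two or three percentage points, which is within your sampling scatter.

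The vehicle pulse identifies cells that respond to the solution change itself, and four minutes of washout should allow enough recovery to see the potassium response. Count the cells that rise clearly above their vehicle response during the agonist pulse, and expect about one in two.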